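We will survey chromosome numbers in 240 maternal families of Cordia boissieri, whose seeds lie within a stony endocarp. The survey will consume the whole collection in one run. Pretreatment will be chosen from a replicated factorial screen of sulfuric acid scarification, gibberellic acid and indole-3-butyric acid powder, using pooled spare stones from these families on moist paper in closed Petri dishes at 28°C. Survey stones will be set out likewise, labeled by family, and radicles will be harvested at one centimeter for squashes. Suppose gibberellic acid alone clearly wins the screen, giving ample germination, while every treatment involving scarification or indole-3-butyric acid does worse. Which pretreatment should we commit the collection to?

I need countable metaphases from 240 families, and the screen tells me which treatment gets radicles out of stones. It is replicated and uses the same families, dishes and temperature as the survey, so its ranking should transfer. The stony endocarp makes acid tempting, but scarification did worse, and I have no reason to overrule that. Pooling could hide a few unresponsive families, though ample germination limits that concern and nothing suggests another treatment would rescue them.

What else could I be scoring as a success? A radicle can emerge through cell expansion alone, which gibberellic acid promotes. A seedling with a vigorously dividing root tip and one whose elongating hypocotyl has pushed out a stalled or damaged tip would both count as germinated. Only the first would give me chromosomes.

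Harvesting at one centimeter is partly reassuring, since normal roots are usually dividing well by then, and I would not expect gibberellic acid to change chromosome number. Is there anything here to suggest that these tips would be the exception? Gibberellic acid is not a spindle poison, and promoting elongation does not imply stopping division. The treatments with an evident way to harm a root tip are acid, which can injure the embryo, and concentrated auxin, which can inhibit primary root growth, and I would be using neither. An occasional poor tip is an ordinary loss in squash work and gives me no reason to prefer a treatment that yields fewer radicles.

The ranking could still mislead me if the stones were going somewhere the screen did not represent, such as watered soil, where chemicals wash away and seedlings have to emerge and survive. Mine will stay on the same moist paper, in the same closed dishes at 28°C, until I cut the radicles. Even if gibberellic acid owes its whole advantage to those conditions, the survey will have that advantage too.

I would commit the collection to gibberellic acid alone, at the concentration and soaking time that won the screen.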